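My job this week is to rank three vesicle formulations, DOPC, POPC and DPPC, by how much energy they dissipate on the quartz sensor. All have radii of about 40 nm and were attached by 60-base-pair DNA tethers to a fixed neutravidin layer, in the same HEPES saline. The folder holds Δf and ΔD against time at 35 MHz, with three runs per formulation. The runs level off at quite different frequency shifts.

Those different plateaus matter because the vesicles sit above the surface. In that geometry, |Δf| tracks coverage, whereas ΔD rises only as about coverage^0.85. Ranking by ΔD/|Δf| would favor whichever formulation bound least, by roughly 10% per halving. The ratio keeps climbing toward low coverage, so I cannot trust linear intercepts either.

I will therefore rank by a, from ΔD = a|Δf|^β, with a single β for all nine runs.

First I should set zero after the DNA is in place and just before the vesicles arrive. Then I can bin each binding phase, starting where both channels clear noise and drift, and inspect its slope on logarithmic axes. Unless the runs support another common value, I will fix β at 0.85 and compute a = exp[mean(ln ΔD − β ln |Δf|)].

Before ranking, I want ΔD/|Δf|^β to be level and a to survive trimming to a shared window. With ΔD in 10⁻⁶ and Δf in Hz, about 0.1–0.3 is plausible. If the formulations need different exponents, I will rank their ΔD at equal |Δf|.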